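Fluorescent labels on silica particles are meant to tell researchers how much material a sample holds. Coat fluorescein-labelled particles with the polymer PEG-PEI, though, and most of the glow can vanish, possibly because the dye's surroundings turn acidic. The particles are all still there. The treatment has changed how much light each one gives.

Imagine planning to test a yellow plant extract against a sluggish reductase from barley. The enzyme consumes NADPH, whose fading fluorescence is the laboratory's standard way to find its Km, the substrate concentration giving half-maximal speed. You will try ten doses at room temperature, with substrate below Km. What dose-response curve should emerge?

This addition, like the coating, might change the light emitted per molecule, with NADPH standing in for the label. Dimming would flatten the traces and flatter the extract's potency. With the human enzyme AKR1C3 and the drug indomethacin, enzyme-free blanks can even fade faster than slow reactions, yielding negative rates. Barley's curve might be similarly nonsensical.

A trustworthy Km cannot settle that, so compare each dose with its own blank, and measure product from the same wells. Matched standards help with particles, but no rescaling rescues a negative rate. Unless reactions clearly outrun their blanks, stop them while product is still accumulating steadily, add an internal standard, and quantify the product by chromatography and mass spectrometry.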